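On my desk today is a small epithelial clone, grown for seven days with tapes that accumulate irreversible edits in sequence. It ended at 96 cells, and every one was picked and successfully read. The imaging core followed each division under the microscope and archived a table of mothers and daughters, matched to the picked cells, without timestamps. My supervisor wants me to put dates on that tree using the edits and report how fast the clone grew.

The plan is to fix a topology and estimate its branch lengths with an editing model. I would distrust that if the topology had been clustered from the tapes. UPGMA can put cells in the wrong families, which probably forces nearly unedited ancestors, crowds divisions early and inflates growth. Here the relationships were watched directly, independently of the edits. There are no clustering mistakes for the dates to absorb, so I'll go ahead as asked.

First I'll convert the table into a tree of the 96 harvested cells, pruning any lineages that died, and match the tip labels to the tape calls.

Then I'll load it into BEAST 2 with SciPhy's editing model, giving each tape its own rate and allowing insertions to have different probabilities. I'll switch off the moves that alter topology, keep those that alter node heights, and fix the origin at seven days.

The tree prior will be a birth-death-sampling model. Every living cell was read and none was filtered out, so the sampling fraction really is one, and I can set it there.

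I'll run independent chains, discard the burn-in, and make sure they agree and mix well. For each retained draw I'll subtract the death rate from the birth rate to get r. My report will give the median and 95% interval along with the dated tree. With so few cells the interval may be wide.

Finally I'll do the routine checks, setting exp(7r) beside 96 and ln(2)/r beside the line's known doubling time. A small clone can stray well away from its expected size by chance, so I only need rough agreement. If I later let growth vary over time, I'll also make sure the early doublings remain believable.

I see no reason to spend computing time searching over branching orders when the microscope has already supplied the right one.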